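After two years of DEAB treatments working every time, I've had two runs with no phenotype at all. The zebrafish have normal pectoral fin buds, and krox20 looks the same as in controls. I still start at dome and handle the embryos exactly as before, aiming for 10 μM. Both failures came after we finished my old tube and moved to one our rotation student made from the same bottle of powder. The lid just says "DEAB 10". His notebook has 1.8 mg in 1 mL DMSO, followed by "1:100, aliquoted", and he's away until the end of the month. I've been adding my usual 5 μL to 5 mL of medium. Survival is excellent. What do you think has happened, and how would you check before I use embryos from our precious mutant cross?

Your new tube is probably a hundredfold too dilute. DEAB at 1.8 mg/mL is about 10 mM, so "1:100, aliquoted" would make 100 μM. Your usual thousandfold dilution then gives 0.1 μM, which fits normal fins and krox20.

Make a fresh 10 mM stock from the same powder, using 17.7 mg in 10 mL DMSO for easier weighing. Split a wild-type clutch at dome between vehicle, his stock and yours, each at 5 μL per 5 mL. Check krox20 at early somite stages and fin buds at 36 to 48 hours.

If only yours works, set his aliquots aside and go ahead with the mutant cross. If neither works, order new powder, since DEAB can oxidize with age.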